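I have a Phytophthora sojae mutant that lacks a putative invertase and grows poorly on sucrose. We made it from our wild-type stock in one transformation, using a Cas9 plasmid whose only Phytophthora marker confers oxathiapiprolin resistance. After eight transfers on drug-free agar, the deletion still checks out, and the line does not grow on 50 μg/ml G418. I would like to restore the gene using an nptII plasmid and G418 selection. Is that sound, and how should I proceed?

Yes, go ahead with ordinary G418 selection.

A second transformation needs extra care when the recipient already carries nptII. That copy often falls silent during drug-free culture, and if silencing is incomplete, cells that received no new plasmid can form many colonies on G418. Such recipients must be shown to have lost both resistance and transcript. Your mutant, however, came from wild type with only an oxathiapiprolin marker. It has no nptII to express, so its sensitivity means just what it appears to mean. Further passages and nptII RT-PCR would add nothing.

1. Build a repair template carrying the invertase gene between its homology arms. Introduce synonymous changes at the original guide sites, because the earlier Cas9 and guide may still be present.
2. Choose a guide that cuts the deletion allele but spares the restored one.
3. Prepare protoplasts and introduce the template with the nptII plasmid carrying Cas9 and the new guide.
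4. Regenerate them and select on 50 μg/ml G418. Include the routine sample without DNA, plated with drug to check selection and without drug to check viability.
5. Provided those controls behave, pick resistant colonies and purify each through single zoospores.
6. Genotype both junctions and test for any remaining deletion allele, since resistance alone does not show that replacement occurred.
7. Measure invertase transcript beside wild type, under conditions in which the gene is normally active. Even a correctly placed gene can be silent.
8. Compare growth on sucrose among the expressing lines, the mutant and wild type.

Use your first batch to size the screen. Multiply the fraction correctly edited by the fraction of those that express the gene, then divide the number of lines you want by that product.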